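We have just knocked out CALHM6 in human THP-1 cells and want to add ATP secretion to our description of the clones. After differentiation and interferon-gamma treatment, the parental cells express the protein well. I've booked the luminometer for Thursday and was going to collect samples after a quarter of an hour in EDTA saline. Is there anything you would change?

I would replace the EDTA step, which risks making parents and knockouts look identical. CALHM6 does not share CALHM1's ATP response to chelation, probably because it must first reach the surface.

Instead, incubate differentiated, unprimed cells for three hours at 37°C in unchanged, calcium-containing medium with poly(I:C) (50 µg/ml), LPS (100 ng/ml) and ARL 67156 (1 mM), which preserves the accumulating ATP. Compare the lines by their increases over inhibitor-only wells. These conditions come from scant mouse evidence, so use Thursday to test several collection times.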